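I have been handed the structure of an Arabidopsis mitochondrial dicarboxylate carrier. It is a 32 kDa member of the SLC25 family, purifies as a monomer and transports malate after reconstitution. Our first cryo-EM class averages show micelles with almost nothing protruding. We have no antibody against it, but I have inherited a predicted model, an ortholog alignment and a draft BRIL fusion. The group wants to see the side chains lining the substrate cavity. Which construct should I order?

A cryo-EM map is an average of aligned particles, so anything that moves relative to the alignment marker blurs. BRIL junctions can bend even when predicted to be helical. Rigid attachment is what I need most, so I will first borrow an epitope.

Uncoupling protein 1 shares this fold and has a published nanobody against its loop between helices 4 and 5. If my equivalent loop is similar in length, poorly conserved and tolerant of mutation, I will superpose the structures and swap the whole segment, about 20 residues. I will cross over where the backbones agree, keep helical register, add no linkers and copy nearby residues that support the loop or touch the nanobody.

Next I will give the nanobody the framework residues from TC-Nb4 that bind NabFab, the universal anti-nanobody Fab, preserving its antigen contacts. Carrier, nanobody, NabFab and the elbow-stiffening anti-Fab nanobody must coelute.

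Transfer across the family is untested, so I will compare expression and malate transport with wild type and judge pilot maps by the carrier's helices. BRIL stays in reserve.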